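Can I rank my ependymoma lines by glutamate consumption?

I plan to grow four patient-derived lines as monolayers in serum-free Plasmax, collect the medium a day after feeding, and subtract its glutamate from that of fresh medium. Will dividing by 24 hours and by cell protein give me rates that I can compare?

Only if the glutamate lasts. Some patient-derived glioblastoma monolayers remove Plasmax's roughly 100 µM within about three hours, probably leaving 21 hours with almost none. Next-day medium then measures supply, so different lines can tie.

Labs' results differ, and ependymoma needs its own check. Assay at 0, 1, 3 and 24 hours alongside matching cell-free wells. If glutamate declines steadily and stays plentiful, keep your plan. If it disappears, do what experience suggests, though no formal comparison backs it: rank lines by their initial linear decline, blank-corrected and divided by protein.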